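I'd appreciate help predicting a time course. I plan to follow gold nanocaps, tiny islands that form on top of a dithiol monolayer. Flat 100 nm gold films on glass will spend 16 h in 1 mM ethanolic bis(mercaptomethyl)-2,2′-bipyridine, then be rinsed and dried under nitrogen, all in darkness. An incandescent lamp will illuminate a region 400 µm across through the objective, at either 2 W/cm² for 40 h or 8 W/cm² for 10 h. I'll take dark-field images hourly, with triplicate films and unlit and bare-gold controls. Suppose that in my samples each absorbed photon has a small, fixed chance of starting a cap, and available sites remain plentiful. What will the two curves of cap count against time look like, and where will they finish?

Let's start by counting photons. With a fixed chance per absorbed photon and plenty of sites, caps appear at a rate proportional to intensity. Our two exposures, 2 W/cm² for 40 h and 8 W/cm² for 10 h, both deliver 288 kJ/cm². That means equal absorbed photon numbers provided the spectrum is the same, so we should set the intensity with neutral density filters, since dimming a filament reddens it.

Now, could the brighter light warm the gold enough to move atoms thermally? Our spot covers about 0.0013 cm², so it receives at most 10 mW. Gold reflects most incandescent light, leaving roughly 1 to 2 mW absorbed. If we divide that by π times the 200 µm radius times the conductivity of glass, about 1 W/m/K, we get a rise of roughly 2 to 3 K, and the gold's sideways conduction lowers it a little. The dimmer spot warms by under 1 K. These rises level off quickly and don't accumulate over hours. We would need something like tens of degrees to turn a process that is negligible in the unlit films into a serious competitor, so heating is unlikely to matter.

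We also add some light with each hourly image. A few seconds at comparable intensity is only about a thousandth of the hourly dose, so we can set that aside too.

So we draw two straight lines from the origin, after subtracting any scatterers present at the start. The 8 W/cm² line is four times as steep and stops at 10 h, while the 2 W/cm² line reaches the same final count at 40 h, within counting noise. Neither plateaus. We can't give the absolute count without the probability per photon, but if we replot against dose, the two lines should fall on top of each other.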